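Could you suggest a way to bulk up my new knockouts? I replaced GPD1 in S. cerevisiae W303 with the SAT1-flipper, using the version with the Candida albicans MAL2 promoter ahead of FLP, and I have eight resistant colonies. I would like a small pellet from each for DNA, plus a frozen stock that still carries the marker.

Most people would start overnights in YPD with nourseothricin, but S. cerevisiae carrying this cassette grows poorly in selective liquid, and you could end up discarding good clones. Drug-free broth risks marker loss, because the MAL2 promoter leaks even on glucose.

Keep all eight on agar. Streak them on YPD with 10 or 75 µg/mL nourseothricin, at a dose that stops your parent strain. Patch one colony of each onto the same medium and allow one to two days at 30 °C. Then scrape cells into water for DNA and into 15% glycerol for freezing.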